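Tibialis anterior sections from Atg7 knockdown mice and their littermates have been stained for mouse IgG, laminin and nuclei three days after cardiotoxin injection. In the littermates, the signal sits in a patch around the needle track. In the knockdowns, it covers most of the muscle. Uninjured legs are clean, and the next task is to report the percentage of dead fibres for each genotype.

**Possible cause:** When autophagy is reduced, injured muscle can admit IgG widely, and even internalise dystrophin, yet apparently survive. Counting every positive fibre could greatly exaggerate death.

**Action:** Score positive fibres as leaky if they have normal size and shape, peripheral nuclei and no surrounding infiltrate. Reserve "necrotic" for infiltrated fibres, which are usually small or irregular.

**Check:** Evidence for survival is limited, so examine the same region around day 6. Full-sized, IgG-negative fibres with peripheral nuclei support recovery. Small, centrally nucleated fibres expressing embryonic myosin indicate death and replacement.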